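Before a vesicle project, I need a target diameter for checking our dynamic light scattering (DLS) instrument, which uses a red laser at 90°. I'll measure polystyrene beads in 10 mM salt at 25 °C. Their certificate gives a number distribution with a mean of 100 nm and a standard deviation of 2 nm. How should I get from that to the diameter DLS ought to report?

Moving from counts to scattered light gives some sizes more influence than others. That can mislead when a population is wide enough for its outer members to be nearly silenced. It is probably why converted tracking data make extruded vesicles look too uniform, and why their number-weighted distribution is the one to compare with DLS.

Your beads vary by only 2%, however, and that narrowness is independently certified. Scattering changes smoothly over those few nanometres, and there are no broad tails to hide.

Use the textbook conversion. Multiply each size's number fraction by its Mie scattering intensity for a solid polystyrene sphere, normalise, and take the harmonic mean diameter. It will exceed 100 nm by well under 1%. Use that as your target, with your usual instrument tolerance.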